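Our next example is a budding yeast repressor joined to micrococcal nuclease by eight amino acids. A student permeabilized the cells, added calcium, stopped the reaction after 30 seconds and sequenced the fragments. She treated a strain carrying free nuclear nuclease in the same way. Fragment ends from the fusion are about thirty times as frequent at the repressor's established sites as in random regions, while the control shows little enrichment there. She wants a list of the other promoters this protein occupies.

Should she rebuild the strain first? Recall when a short linker causes trouble. If the protein holds its tagged end away from DNA, eight residues may leave the nuclease unable to reach, and a bound factor can give no signal. That explanation is unproven, but the risk is why we choose about 33 residues for an untested protein or a shared cassette.

Now look at her established sites. They are cut strongly, early and well above the control. This nuclease plainly reaches the DNA, so a longer linker has no failure to repair. She should keep the strain and analyze the data she has.

She counts fragment ends at each base and multiplies by genome size divided by mapped fragments. She scales the free nuclease sample by the same rule, subtracts it, calls peaks and assigns them to promoters. Her 30-second digest is already the right sample for calling sites, so those promoters are her list.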